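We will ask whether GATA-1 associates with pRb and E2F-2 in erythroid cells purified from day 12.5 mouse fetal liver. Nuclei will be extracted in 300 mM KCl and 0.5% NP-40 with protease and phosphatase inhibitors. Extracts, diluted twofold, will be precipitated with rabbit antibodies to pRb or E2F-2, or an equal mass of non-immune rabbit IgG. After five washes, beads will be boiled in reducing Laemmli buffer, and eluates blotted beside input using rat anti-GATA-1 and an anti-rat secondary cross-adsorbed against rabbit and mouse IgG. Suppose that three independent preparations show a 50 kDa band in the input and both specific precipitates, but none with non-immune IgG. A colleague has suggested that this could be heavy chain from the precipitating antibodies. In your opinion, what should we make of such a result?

Let's follow GATA-1 from the nucleus to the band. The salt and detergent release a soluble pool, leaving tightly bound protein in the pellet. Dilution brings us to about 150 mM KCl, where complexes can persist, and the beads capture whatever accompanies pRb or E2F-2. Free GATA-1 stays in the supernatant, weak partners leave in the washes, and any proteolysis removes some full-length protein. These losses weaken a band but cannot create one.

Boiling in reducing buffer then releases both GATA-1 and rabbit heavy chain, which run close together, so our colleague's worry is reasonable. To explain the result, though, heavy chain would have to be detected in both specific lanes yet be invisible in a lane containing the same mass of rabbit IgG. Our secondary is cross-adsorbed against rabbit IgG, and the blank control shows that neither detection antibody sees it appreciably. The input, which contains no rabbit antibody, also gives the band. Heavy chain is therefore very unlikely.

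Could GATA-1 instead ride down on DNA shared with these proteins? That would require chromatin fragments carrying both to survive extraction and five washes. Most chromatin stays in the pellet without sonication or digestion, so this is a lesser possibility, which ethidium bromide or nuclease treatment could check.

We should read the band as co-precipitated GATA-1 and conclude that it associates with pRb and with E2F-2 in these erythroid extracts. That does not yet establish direct contact or a single complex containing all three, which would need purified proteins and sequential precipitation, respectively.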